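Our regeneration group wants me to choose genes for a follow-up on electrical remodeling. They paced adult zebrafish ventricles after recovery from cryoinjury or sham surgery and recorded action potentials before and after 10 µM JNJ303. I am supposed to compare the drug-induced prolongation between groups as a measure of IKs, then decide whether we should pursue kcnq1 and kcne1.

Choose no genes until the drug response has been tied to IKs. That will be my advice, because JNJ303 leaves zebrafish Kv7.1/KCNE1 largely unblocked at this concentration. A difference between injured and sham hearts could reflect remodeling of its unknown target, and we would spend months on the wrong channel.

I will start with the time each ventricle takes to go from 25% to 80% repolarization, APD80 − APD25. Within each surgical group, IKs inhibition should extend it beyond the change in time-matched controls. JNJ303 generally adds its time before that window.

I will then request hearts pretreated for 30 minutes with 10 µM E4031 to remove IKr. Once they are steady, we will add the test drug with E4031 present and look for greater prolongation than the drug causes alone. I do not expect that from JNJ303, although the evidence is limited and injured tissue needs its own check.

Chromanol 293B does inhibit the zebrafish channel. If it passes both tests and its effect differs between groups, kcnq1 becomes a reasonable lead. The present recordings give me no grounds for picking kcne1.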